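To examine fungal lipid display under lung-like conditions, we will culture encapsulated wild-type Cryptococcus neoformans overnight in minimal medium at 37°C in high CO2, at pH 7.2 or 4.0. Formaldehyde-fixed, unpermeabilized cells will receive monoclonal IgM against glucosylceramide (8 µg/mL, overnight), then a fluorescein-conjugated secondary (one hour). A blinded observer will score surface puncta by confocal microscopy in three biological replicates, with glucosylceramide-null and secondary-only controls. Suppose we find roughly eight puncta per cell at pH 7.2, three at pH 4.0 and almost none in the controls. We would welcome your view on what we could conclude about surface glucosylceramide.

The detail that stands out is the use of an IgM on encapsulated cells. Glucosylceramide lies in the wall and membrane, beneath the capsule, and a pentamer of roughly 900 kDa must cross that polysaccharide mesh to reach it. Since capsule size responds to pH and CO2, the two cultures may well differ in how readily they admit the antibody.

For this to explain the result, however, the pH 4.0 cells would need to present the greater barrier, and the opposite is expected. Near-neutral pH with high CO2 favours capsule enlargement, whereas acidic medium keeps the capsule small. The cells with more puncta should therefore be those with more capsule to penetrate. Any hindrance would tend to narrow the observed difference, and the overnight incubation allows ample time for diffusion. Capsule size is thus an unlikely source of this pattern.

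The remaining design supports a direct reading. The nearly blank null mutant shows that staining depends on glucosylceramide, the secondary-only samples exclude background from the detection reagent, and blinded scoring guards against biased counting.

Assuming the three replicates agree, you can conclude that, at 37°C in high CO2, cells display more surface glucosylceramide at pH 7.2 than at pH 4.0, seen as roughly two to three times as many puncta per cell. That ratio describes stained sites rather than lipid mass, and it is the appropriate figure to report as evidence of pH-dependent surface display.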